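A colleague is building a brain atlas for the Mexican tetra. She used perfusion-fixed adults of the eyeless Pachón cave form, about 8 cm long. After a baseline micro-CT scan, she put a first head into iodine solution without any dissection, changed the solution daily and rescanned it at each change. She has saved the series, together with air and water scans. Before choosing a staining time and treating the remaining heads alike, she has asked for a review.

Her preparation is appropriate. Staining an undissected head causes trouble when it contains lenses, which absorb enough iodine to harden the beam and make adjacent brain read too low. Such heads need both lenses removed beforehand through small incisions at the corneal margin, with the eye cups retained. Eyeless Pachón adults lost their lenses early in development, so she has nothing to remove and can continue as usual.

1. Leave the braincase unopened. In a fish this small, regularly renewed stain reaches the brain within days.
2. Use 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v) per head, stirred at room temperature and exchanged daily. Four days is a starting estimate that her own series should confirm.
3. Keep the scan settings identical for every time point and for air and water. Convert each grey value g using HU = 1000 × (g − g_water)/(g_water − g_air).
4. Register the stained scans to the baseline and make the routine check for streaks.
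5. Run line profiles through the olfactory bulbs, telencephalon, cerebellum and medulla, steering clear of the ventricles.
6. For each day, record edge steepness, the mean difference between brain and surrounding cavity, and the interquartile range inside the brain.
7. Choose the day when the slowest region has sharp borders, strong contrast and a range that has begun to fall from its peak. A dip in the middle of a profile suggests incomplete staining, although myelination also affects its shape. The front of the brain may overstain before the back is ready.
8. Give shrinkage for each region as 100 × (initial width − final width)/initial width. Unbuffered stain may reduce widths by roughly a sixth, but evidence for that figure is thin, so she should measure her own.

The resulting scans should support segmentation for the atlas, although regional brightness need not reflect tissue composition alone.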